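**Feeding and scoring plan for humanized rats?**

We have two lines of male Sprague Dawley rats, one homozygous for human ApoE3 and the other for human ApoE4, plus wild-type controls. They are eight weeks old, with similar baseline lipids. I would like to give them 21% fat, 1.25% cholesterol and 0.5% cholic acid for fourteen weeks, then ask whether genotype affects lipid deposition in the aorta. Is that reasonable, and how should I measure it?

**Best answer**

Aortic lipid deposits develop when cholesterol-rich particles linger in the blood and lodge in the vessel wall. Rats resist this process, which is why people challenge them with a Paigen diet like yours.

That challenge becomes hazardous when lipoprotein clearance is badly impaired, as in ApoE knockout or ApoE2 rats. An entire knockout group can die abruptly inside two weeks, apparently from fluid in the lungs. For a long experiment with them, you would use chow or first test a gentler feed for survival.

Your animals are ApoE3, ApoE4 and wild-type. All three have ApoE that binds its receptors well, and all can tolerate this recipe for months. Go ahead with it as follows.

1. Randomize cages within each genotype to chow or the test diet. The chow groups let you separate the effect of genotype from the response to feeding.
2. Feed for the full fourteen weeks, with your normal welfare checks, weighing and periodic lipid panels.
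3. Collect the hearts and aortas, and freeze the roots for sectioning. Paraffin processing would dissolve the fat you want to see.
4. Cut ten sections about 180 µm apart through the valve and stain them with Oil Red O. Make the root your primary endpoint, since an opened aorta can look clean when root lesions are mild.
5. With the labels masked, calculate 100 × stained plaque area / root area for each section, then average to get one value per rat.
6. Compare each diet group with its own chow group, and test whether that difference depends on genotype, allowing for shared cages.

Be prepared for little or no plaque, because tolerating a diet does not mean developing disease on it. Experience also differs between labs, so check your own health records and lipid results as they come in.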